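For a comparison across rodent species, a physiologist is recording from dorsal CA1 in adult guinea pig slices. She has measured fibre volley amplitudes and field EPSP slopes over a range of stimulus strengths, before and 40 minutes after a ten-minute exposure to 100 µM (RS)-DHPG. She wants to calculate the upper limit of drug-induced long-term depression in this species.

EPSP slope grows roughly linearly with the number of active fibres, which volley amplitude tracks. Their gradient, g, therefore measures synaptic strength, and percentage depression is L = 100 × (1 − g after / g before).

Depression saturates with concentration C, which we describe by L = M / [1 + (K/C)^h]. Here M is the limit, K is the EC50 and h is the Hill slope. One concentration supplies one equation with three unknowns, and L approximates M only when C greatly exceeds K.

In adult rats, K is about 120 µM dorsally and 70 µM ventrally. Taking the dorsal value and h = 1 for illustration, L/M is 0.45 at 100 µM, 0.63 at 200 µM, 0.89 at 1 mM and 0.96 at 3 mM.

It follows that she should measure at 1 mM and verify at 3 mM, adding vehicle, 10, 30, 100 and 300 µM in separate slices to fit all three parameters. The rat values are tentative and may not transfer, so M stands only if it is well constrained, the highest two doses agree, volleys are preserved, and joint mGlu1 and mGlu5 antagonism prevents the depression.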